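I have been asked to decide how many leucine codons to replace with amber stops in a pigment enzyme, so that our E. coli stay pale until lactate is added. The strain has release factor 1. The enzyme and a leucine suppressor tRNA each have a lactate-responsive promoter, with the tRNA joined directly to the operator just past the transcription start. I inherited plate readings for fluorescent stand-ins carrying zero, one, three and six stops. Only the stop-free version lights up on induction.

I cannot choose a number from these readings, because even one stop kills the signal. I may have no working suppressor. Its transcript begins with operator RNA, which can inactivate a tRNA, and I cannot count on RNase P to remove it.

My first job is therefore to rebuild the cassette as promoter, operator, hammerhead ribozyme, mature tRNA, processable trailer and terminator. The operator stays put for repression. The ribozyme's 5′ arm must pair with the tRNA's first several bases, and cleavage must fall immediately before nucleotide one, with no scar. A native leader is tempting but untested.

Support for this repair covers just one promoter and tRNA, so I will compare old, new and catalytically dead versions with and without lactate. A constitutive suppressor will verify the reporters.

Then I can repeat the series. Leak reduction is uninduced stop-free signal divided by uninduced variant signal, and retention is induced variant signal divided by induced stop-free signal, all per optical density. I will take the fewest stops that suppress leak enough, expecting a few to cost about half the output.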